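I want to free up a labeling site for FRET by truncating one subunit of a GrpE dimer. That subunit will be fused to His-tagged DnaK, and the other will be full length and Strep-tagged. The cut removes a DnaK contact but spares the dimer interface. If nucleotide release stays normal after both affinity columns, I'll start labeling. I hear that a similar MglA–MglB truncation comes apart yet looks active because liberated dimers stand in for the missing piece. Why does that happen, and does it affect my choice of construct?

Find out first whether your truncated complex stays whole under assay conditions, since a dye reports on a defined subunit arrangement only while that arrangement lasts.

In MglA–MglB, removing the tethered subunit's partner-binding region partly breaks up the purified complex, even though the dimer interface is spared. Free full-length dimers appear, along with assemblies of about twice the expected mass. GDP release remains nearly normal, while hydrolysis, GDP association and GMPPNP exchange are clearly defective against the tethered wild type.

The rescue you describe is a reasonable hypothesis, but the full-length subunit still inside the complexes might provide the missing helix instead. Nor does it follow that DnaK–GrpE will come apart, although your cut is similar enough to warrant these steps.

1. Build the tethered wild type, each single truncation and the double truncation, plus untethered controls.
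2. Follow Ni-NTA with a 5 ml StrepTrap column. Elute twice with 5 ml of 2.5 mM desthiobiotin and run both fractions on a gel. More Strep-tagged GrpE in a mutant's late fraction than in the wild type's is an early warning.
3. Run size exclusion with multiangle light scattering, starting with 110 μl at about 5 mg/ml on Superdex 200. Identify peaks by mass, since different species can elute at the same position.
4. Do the deciding test on every construct. Hold it in assay buffer, at assay concentration and temperature, for a full measurement's duration. Then gel-filter it and check the peaks by light scattering or by subunit ratio on a gel. Cover your FRET conditions as well as your release conditions.
5. Compare each mutant with the tethered wild type in several assays, such as release, nucleotide association and ATP turnover.

Label this truncation if it stays intact and active. If it separates, report its rates as a mixture's and put the dye on a construct that holds together.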